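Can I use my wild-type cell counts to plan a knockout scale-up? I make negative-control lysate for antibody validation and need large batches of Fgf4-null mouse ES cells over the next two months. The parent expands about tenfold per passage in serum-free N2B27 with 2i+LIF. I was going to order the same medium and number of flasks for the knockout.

Order serum as well. Over that long in serum-free 2i+LIF, Fgf4-null cells can multiply far more slowly than their parent, even with MEK already blocked. Grow them on fibronectin in 2i+LIF with 10% fetal bovine serum from the first plating, then go serum-free at least a day before lysis. Base your flask numbers on recent knockout counts, since serum may not close the whole gap. The evidence is limited to one lab's observations, so keep counting throughout, even if the first week looks fine.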